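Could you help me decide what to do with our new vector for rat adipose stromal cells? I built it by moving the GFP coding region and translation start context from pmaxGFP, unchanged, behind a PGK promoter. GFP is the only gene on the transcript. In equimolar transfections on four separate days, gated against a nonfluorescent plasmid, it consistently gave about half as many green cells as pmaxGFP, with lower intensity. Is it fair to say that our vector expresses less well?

Yes, that is a fair reading. A kit control can look misleadingly good when the two plasmids encode different fluorescent proteins. Even a close relative such as TurboGFP gives less signal than pmaxGFP's reporter, leaving more expressing cells below the gate. You took the reporter and its start context directly from pmaxGFP, however, and both transcripts carry a single gene. The reporter cannot explain your gap, and you need no additional control construct.

Go ahead with the data you have. For each day, divide your vector's percent positive by the pmaxGFP value, and do the same for intensity. Report those ratios with their spread across the four days, concluding that your vector gives weaker expression in these cells.

If you need more expression, test the promoter and intron first, for example by replacing PGK with CMV plus an intron and repeating the same comparison. Keep your claim to expression, since a weaker promoter can lower the positive count without changing how much DNA enters. A claim about delivery would require a separate uptake measurement.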